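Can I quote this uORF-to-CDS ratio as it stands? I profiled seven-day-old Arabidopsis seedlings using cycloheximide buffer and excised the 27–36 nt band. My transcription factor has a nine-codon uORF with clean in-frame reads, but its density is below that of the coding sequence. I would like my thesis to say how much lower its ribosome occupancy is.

Your band starts at 27 nt, above the 21–25 nt footprints that ribosomes with unfilled A-sites leave even in cycloheximide buffer. Those can be enriched close to initiation sites, so a nine-codon ORF probably loses proportionally more signal than the CDS. Quote the ratio with its window, adding that the true value is likely higher, though maybe barely. Labs get conflicting results here, and no standard multiplier exists. To find your own bias, prepare a 20–38 nt library, check that its short reads are in frame, and see how including them shifts the ratio.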